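A pulldown reveals which RNA a protein travels with, by capturing the protein and washing off everything loose. The detergent Empigen supposedly spares only direct or crosslinked contacts. Yet the exon junction complex closes around RNA so firmly that even an indirectly bound subunit recovers it. A rule about what a treatment destroys can overlook the very thing being measured.

**Exercise**

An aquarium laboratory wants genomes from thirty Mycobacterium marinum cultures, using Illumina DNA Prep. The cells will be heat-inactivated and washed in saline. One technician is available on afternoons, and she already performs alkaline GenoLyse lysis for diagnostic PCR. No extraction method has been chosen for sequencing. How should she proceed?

**Solution**

Her familiar method invites rejection on a rule alone: alkali separates strands, and tagmentation needs them paired. As with the detergent, that rule may underestimate what remains, committing her needlessly to CTAB extractions lasting over eight hours. No protective clamp is known here, so only a pilot can decide.

GenoLyse extracts of tuberculosis cultures can perform as well as CTAB extracts after purification, and M. marinum may follow suit. She should lyse one known culture for ten minutes at 95°C, ethanol-precipitate the supernatant, and clean it with an equal volume of AMPure XP beads. Each reagent needs separate testing, since Xpert buffer fails with tuberculosis despite high yields. A 600 bp PCR detects that failure, so she should amplify first and then check library size, mapping and depth.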